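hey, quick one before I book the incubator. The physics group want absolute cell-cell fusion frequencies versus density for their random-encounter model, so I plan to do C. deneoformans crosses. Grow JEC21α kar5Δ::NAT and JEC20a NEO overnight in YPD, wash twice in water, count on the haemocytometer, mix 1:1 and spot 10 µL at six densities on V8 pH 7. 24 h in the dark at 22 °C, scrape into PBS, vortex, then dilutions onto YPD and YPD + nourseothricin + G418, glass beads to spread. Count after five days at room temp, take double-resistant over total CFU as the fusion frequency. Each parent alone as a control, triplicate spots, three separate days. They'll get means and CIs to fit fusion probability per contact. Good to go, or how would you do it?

A cell that fuses on V8 is counted only if it later founds a colony under both drugs, so the steps in between matter. Washing in water is unlikely to harm this yeast, and V8 at pH 7 in the dark suits its mating. Both resistance proteins are already being made, so little recovery time should be needed. The single-parent controls cover spontaneous resistance.

After fusion, however, the two markers sit in separate nuclei. On moving to YPD, the cell must either merge those nuclei or keep them together through repeated divisions. A bud receiving only one loses resistance to one drug. Kar5 acts in nuclear fusion, so its deletion risks making real cell fusions invisible. The partner's intact KAR5 may compensate, but that cannot be assumed. Even wild-type products may plate inefficiently, particularly when scraping and vortexing damage young filaments, so swapping the strain would not make the count absolute.

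The cells also keep dividing during their 24 hours on V8. Sparse spots have more nutrients per cell and can complete more divisions, forming clonal patches whose interior cells touch only siblings. Dense spots stop growing earlier and accumulate pheromone faster. Early fusion products may multiply too. The final ratio therefore combines fusion, growth and recovery, with a bias that varies along the very axis being modelled. Plated density also gives no direct count of contacts between these nonmotile cells.

The risk that this ratio would mislead the physicists is high, although the contribution of kar5Δ itself is uncertain. Keep the cross and density series, but replace colony counting with time-lapse imaging on V8 pads, using parents with different cytoplasmic fluorescent labels and sparse, dim illumination, since light suppresses mating. Score cytoplasmic mixing as fusion, which requires neither nuclear fusion nor later growth. As the second change, supply fusions per observed contact between opposite mating types, with contact duration and measured local density, in place of a ratio to total CFU.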